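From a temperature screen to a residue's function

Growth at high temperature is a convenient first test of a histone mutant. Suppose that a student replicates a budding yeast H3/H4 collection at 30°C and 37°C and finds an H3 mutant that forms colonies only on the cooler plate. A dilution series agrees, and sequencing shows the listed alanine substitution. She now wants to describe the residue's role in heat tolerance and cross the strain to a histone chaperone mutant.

A library stock can become diploid or gain secondary mutations while keeping its markers, its histone sequence and its ability to mate. None of the student's checks would reveal this. Even a striking defect may therefore vanish, or become worse, in a new host.

Before any cross, compare the stock's DNA content with that of known haploids and diploids by flow cytometry. A mating diploid crossed to a haploid produces a triploid, whose many inviable spores can imitate a lethal genetic interaction.

Next, remake the mutant, even if it proves haploid. Start with a fresh haploid in which a different marker replaces one of the two H3-H4 loci. Introduce the mutant cassette, select its marker, and screen for loss of the resident one. Confirm by flanking PCR and sequencing, then remove the remaining wild-type locus by crossing in its deletion. Make the control by the same route. Verify ploidy, freeze several independent isolates at once, and assay them at both temperatures.

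The substitution earns the credit when heat sensitivity reappears and follows the allele through a cross. Many library phenotypes may be sound, but the overall error rate is unknown.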